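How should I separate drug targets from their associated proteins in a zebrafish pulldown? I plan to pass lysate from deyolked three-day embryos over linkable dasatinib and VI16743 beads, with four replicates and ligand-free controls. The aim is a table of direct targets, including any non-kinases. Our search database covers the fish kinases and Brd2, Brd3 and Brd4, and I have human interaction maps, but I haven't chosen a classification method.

Yolk swamping the spectra is the usual fear with embryos, and deyolking deals with most of it. The harder problem is that one eluate holds both proteins that touch the ligand and proteins that hang on to those. An interaction map can supply a plausible carrier for almost anything, so sorting by map tends to hide targets with unexpected binding pockets.

Here the map would assign Brd4 to Cdk9, which broad-spectrum beads collect regardless. Yet kinase inhibitors can also sit in bromodomain acetyl-lysine pockets, so your table could come out short of a whole family.

Chemically diverse kinase-inhibitor beads enrich mammalian BRD2, BRD3 and BRD4 as a group, probably through those pockets. VI16743 does so, and linkable dasatinib does so more weakly. The domains are well conserved, which makes the same behavior in fish a reasonable suspicion that you will need to test.

Look for Brd2 and Brd3 first, because their mammalian counterparts lack BRD4's motif for recruiting CDK9. If the family is enriched together, enter each as "putative direct binder, probably through its bromodomains; indirect capture not excluded". Do this even if Cdk9 is abundant and you can see no acetyl-lysine mimic in the ligand. Then titrate free ligand, a BET bromodomain inhibitor and MgATP in separate aliquots. Free ligand establishes only specificity. Support for a direct assignment would be loss with the BET inhibitor, together with retention at MgATP doses that remove Cdk9.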